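Deleting the yeast adhesion gene FLO11 is meant to reveal how growing as a smooth colony affects gene expression. Many genes respond, yet another equally smooth mutant changes very few. The deletion evidently does more than alter shape, possibly by disturbing feedback signals.

Stripping aromatic residues from the disordered segments of the protein TDP43 is meant to test whether its droplets matter for RNA splicing. Splicing suffers, but two of the residues support it independently, and a smaller change removes droplets at little cost. Both interventions overshoot, and the intended target is blamed for everything.

**Worked case**

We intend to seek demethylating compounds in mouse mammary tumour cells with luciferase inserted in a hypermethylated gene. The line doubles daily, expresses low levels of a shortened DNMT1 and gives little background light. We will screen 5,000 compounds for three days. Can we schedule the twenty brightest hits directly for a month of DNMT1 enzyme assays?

The schedule presumes that the engineered defect is confined to one function, when a single lesion readily disturbs others that rely on the same molecule. Methylation capacity corresponds here to colony shape or droplets. The possible extra casualty is DNMT1's recruitment of histone-modifying repressors. If that is weakened, chromatin drugs could join the hits, and the month be spent on the wrong enzyme. Unlike the yeast and TDP43 cases, we have no cleaner allele in hand, so we must calibrate the one we have.

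In human colorectal cells with scarce, truncated DNMT1, promoters can stay methylated while silencing becomes fragile. EZH2, EED or class I HDAC inhibitors alone give roughly tenfold induction or more without demethylation, probably because scaffolding is lost. Parental and UHRF1-hypomorphic cells respond much less. For the mouse line this is only a suspicion. First schedule 72-hour dose series in mutant and parent, centred on 1 µM tazemetostat and 300 nM mocetinostat, alongside decitabine. Then reserve time for promoter bisulfite sequencing, and advance only hits that lower methylation.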